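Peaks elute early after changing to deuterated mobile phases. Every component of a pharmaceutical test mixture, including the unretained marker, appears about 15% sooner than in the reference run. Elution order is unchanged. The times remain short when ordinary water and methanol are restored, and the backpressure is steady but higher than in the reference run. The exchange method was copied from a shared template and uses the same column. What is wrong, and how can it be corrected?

The copied method most likely has a higher flow rate. An early unretained marker and higher pressure both point to this, and their persistence in ordinary solvents rules out deuteration. Times that are 15% shorter imply about 18% more flow, such as 0.35 instead of 0.30 mL/min.

Compare the template with the reference method, including the flow on every gradient line. Restore the reference flow, equilibrate for ten column volumes and reinject the test mixture in ordinary solvents. If the settings already match, measure the flow by weighing water collected for ten minutes, and have the pump calibration checked if delivery is high.

Once the reference times return, switch back to deuterated eluents. Expect small retention shifts and somewhat higher pressure, since D2O is more viscous than water.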